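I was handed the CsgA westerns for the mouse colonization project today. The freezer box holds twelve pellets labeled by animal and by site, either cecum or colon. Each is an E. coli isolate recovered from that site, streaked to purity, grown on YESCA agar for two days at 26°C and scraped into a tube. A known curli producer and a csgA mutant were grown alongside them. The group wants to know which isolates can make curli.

I'll give each pellet one formic acid treatment before electrophoresis, because SDS alone won't break curli into CsgA subunits.

The cecum and colon labels made me consider three rounds of acid, freezing and lyophilization. That is for fibers embedded in intestinal tissue, which can stay in the well after one exposure, possibly because debris shields them. But these labels only record where the isolates came from. My tubes contain agar-grown bacteria with no tissue, so the ordinary preparation should do.

I'll match the samples by optical density, disperse the cells in 90% formic acid in the hood, and dry them once in acid-compatible equipment. Then I'll dissolve the residues in SDS sample buffer, run them and probe for CsgA. The known producer should give a band around 15–17 kDa, and the mutant should lack it.

I'll score the isolates against those two controls. My report will describe curli production under these plate conditions, since this experiment can't tell us what the bacteria were making inside the mice.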